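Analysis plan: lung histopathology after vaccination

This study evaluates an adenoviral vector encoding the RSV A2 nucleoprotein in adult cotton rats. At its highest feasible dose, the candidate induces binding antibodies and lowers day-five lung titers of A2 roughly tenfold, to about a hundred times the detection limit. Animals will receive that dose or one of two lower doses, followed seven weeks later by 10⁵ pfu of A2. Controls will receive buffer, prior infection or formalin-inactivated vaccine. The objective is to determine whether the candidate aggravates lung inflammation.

The homologous challenge will proceed as proposed. Such a design becomes uninformative when seroconversion almost guarantees complete lung protection, as with potent prefusion F vectors. Those vaccines call for the other RSV subgroup together with marginal dosing. This candidate leaves lung virus readily measurable even at its top dose, so antibody-positive, infected animals will arise without either change.

1. Each animal will be classified by prechallenge serology and day-five plaque assay. Either binding or neutralizing antibodies will count as seropositivity.

2. A pathologist unaware of treatment will score alveolitis.

3. The study will be considered valid only if the formalin-inactivated group scores significantly above both the buffer and prior-infection groups.

4. The primary analysis will compare seropositive, infected vaccinees with each of the three controls, using rank-based tests and reporting results by dose.

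5. Any seronegative or fully protected vaccinees will be tabulated separately so that they cannot dilute a signal.

Conclusions will apply to adult cotton rats and will not be presented as excluding enhanced disease in infants.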